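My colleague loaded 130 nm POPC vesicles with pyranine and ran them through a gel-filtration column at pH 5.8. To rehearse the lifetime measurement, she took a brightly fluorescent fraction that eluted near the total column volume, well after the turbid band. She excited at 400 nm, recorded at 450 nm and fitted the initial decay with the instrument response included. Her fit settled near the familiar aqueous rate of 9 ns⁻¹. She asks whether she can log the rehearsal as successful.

A hasty verdict would blame leaking vesicles and send her back to repeat a sound measurement. That suspicion belongs to samples meant to contain only trapped pyranine. Inside small POPC vesicles, transfer can run at around half the aqueous rate, probably because the dye interacts with the membrane. A bulk-like result from such a sample calls for a check for external dye.

Her fraction, however, eluted near the total column volume. Vesicles emerge early, in the turbid band, while small molecules enter the pores and emerge late. She measured free dye in column buffer, with no enclosing membrane to slow it, so about 9 ns⁻¹ is the right expectation.

Her procedure was also appropriate. Emission at 450 nm follows the protonated form, the initial decay gives the transfer rate, and including the instrument response accounts for broadening of a roughly 110 ps process. She needs neither a second filtration nor a slower model. She can log the rehearsal as successful and record the value as the free-dye rate at that buffer composition and pH.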